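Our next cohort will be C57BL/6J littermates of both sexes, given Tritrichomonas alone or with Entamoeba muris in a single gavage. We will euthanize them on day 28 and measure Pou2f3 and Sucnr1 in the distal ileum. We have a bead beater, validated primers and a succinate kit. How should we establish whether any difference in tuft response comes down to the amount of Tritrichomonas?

You need the size of a population living inside an animal, and the handiest samples are things it releases. Released cells and metabolites can misrepresent their source, since the proportion that escapes or accumulates need not be constant.

For you, that means pellets or the succinate kit could make unequal burdens look equal, sending you after immune suppression or altered metabolism prematurely. Fecal Tritrichomonas copies can be unchanged when cecal copies have fallen, possibly because mucus-associated cells are under-sampled. Cecal succinate can likewise remain high. Ileal contents are closest to the responding cells, but their qPCR is highly variable and often fails.

Measure burden in cecal contents, since that is what tracks the ileal transcripts. Add uninfected and amoeba-only controls, and take about 150 mg from each mouse. Bead-beat before and after five minutes at 95°C, then run ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Report copies rather than organisms. Finally, model each transcript on cecal burden, group and sex. One line for both colonized groups supports your explanation, while a gap at similar burdens suggests something additional.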